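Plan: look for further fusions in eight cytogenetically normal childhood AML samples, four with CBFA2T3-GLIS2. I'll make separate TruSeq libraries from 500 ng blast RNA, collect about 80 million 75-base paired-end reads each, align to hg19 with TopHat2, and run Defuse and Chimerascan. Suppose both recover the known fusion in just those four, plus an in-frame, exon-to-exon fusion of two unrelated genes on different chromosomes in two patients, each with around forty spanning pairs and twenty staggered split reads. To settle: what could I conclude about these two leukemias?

Between the blast RNA and your read count, the first chance to create a false junction comes during reverse transcription, ligation or PCR. Template switching and chance ligation do join unrelated molecules, but usually as scattered, poorly supported events at arbitrary positions or short stretches of homology. They would have to hit precise exon boundaries repeatedly, in two separate libraries, to give your result. Twenty staggered split reads indicate many starting fragments, so amplification of one accidental chimera is very unlikely.

Next, real molecules could end up in the wrong sample through carryover or index misassignment. Such leakage usually amounts to a small fraction of the source signal, whereas your two patients have similar support. The known fusion also stays within its four expected samples, which argues against appreciable mixing.

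Finally, reads could be assigned to the wrong genes. Two callers offer only partial protection because they share the reads and reference. However, unrelated partners make paralogue confusion unlikely, and a systematic mapping error should generally appear in other samples expressing those genes. Aligning the assembled junction to a newer genome build is a quick check for repeats or pseudogenes. Read-through transcription cannot join different chromosomes. Losses during poly(A) selection and alignment would mainly reduce the counts, so they weaken the negative calls more than the positive ones.

You could conclude that these two leukemias very probably express a real, recurrent fusion transcript with the potential to encode a chimeric protein. Given the normal karyotypes, a cryptic rearrangement is the likeliest source. Confirm the junction by RT-PCR and Sanger sequencing on fresh aliquots, and use FISH or genomic sequencing to establish the DNA event. Whether it is translated or drives disease remains open, and two cases among eight cannot establish its prevalence or an association with CBFA2T3-GLIS2.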